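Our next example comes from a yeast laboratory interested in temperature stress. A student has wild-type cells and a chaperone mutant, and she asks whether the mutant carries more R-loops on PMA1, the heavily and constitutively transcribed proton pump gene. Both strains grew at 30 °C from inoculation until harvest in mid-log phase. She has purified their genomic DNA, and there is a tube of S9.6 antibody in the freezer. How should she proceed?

She should use the antibody on the DNA she has. The mention of temperature stress may have made you hesitate, because S9.6 immunoprecipitation, or DRIP, can overlook hybrids at genes switched on minutes before harvest. Those hybrids probably do not last through extraction, which is why we would crosslink tagged RNase H1 to them inside the cell. But look at her cultures. Nothing was shifted, and PMA1 was being transcribed all along. Stable hybrids at constitutive genes are what DRIP handles well.

So she digests the DNA with restriction enzymes that spare her amplicons and divides each sample, treating one half with RNase H. She saves an input from each half, precipitates the remainder with S9.6, and measures PMA1 and an intergenic region by qPCR. A real hybrid signal will stand above the intergenic background and drop after RNase H treatment. If that signal, expressed as percent input, is consistently higher in the mutant across independent cultures, she can report more hybrids at PMA1.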